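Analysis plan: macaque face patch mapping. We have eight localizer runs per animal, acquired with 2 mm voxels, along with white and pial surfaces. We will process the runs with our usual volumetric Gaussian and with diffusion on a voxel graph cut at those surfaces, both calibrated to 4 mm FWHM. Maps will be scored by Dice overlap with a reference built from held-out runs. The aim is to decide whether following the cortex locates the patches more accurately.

Because these voxels are about as thick as cortex, graph diffusion will average fewer of them at equal FWHM and could win merely by smoothing less. We will therefore add two arms: no smoothing and a noise-matched Gaussian. For each animal, we will smooth many unit-variance white noise volumes on its own grid and graph, compute N = 1/output variance per voxel, and narrow the Gaussian until the gray matter medians of N agree. We will credit anatomy only if diffusion beats that Gaussian. If neither beats unsmoothed data, we will report that the winner degraded agreement less.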